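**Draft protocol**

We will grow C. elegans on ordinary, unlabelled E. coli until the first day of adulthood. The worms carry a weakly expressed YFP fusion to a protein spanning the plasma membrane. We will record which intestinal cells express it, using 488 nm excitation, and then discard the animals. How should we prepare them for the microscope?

**Comments**

Fluorescent food might seem a concern, but these bacteria carry no label.

Notice that the readout requires only a firmly held tag, and nothing else need survive. Anchored things often withstand treatments that ruin their surroundings. In splicing experiments, a protein complex clamped around RNA stays put in a detergent that removes looser partners. Your fusion may be similarly tough, so defaulting to live imaging would needlessly leave gut granules masking faint cells, and you would undercount them.

Use brief heat fixation. It nearly eliminates gut autofluorescence at 488 and 561 nm, for reasons unknown, while membrane-anchored reporters generally remain bright and correctly placed. Treat these handling details as starting points.

1. Rinse adults in S medium, without levamisole, and leave them in minimal liquid.
2. Add about 1 ml of 95°C water, cool promptly, and return them to S medium.
3. Try a few seconds to a minute, choosing the shortest exposure that darkens granules in untagged worms.
4. Compare pattern and brightness with live siblings in granule-free regions, using identical settings. Repeat for every new reporter, since soluble, peripheral membrane, nuclear interior and mitochondrial ones preserve poorly.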